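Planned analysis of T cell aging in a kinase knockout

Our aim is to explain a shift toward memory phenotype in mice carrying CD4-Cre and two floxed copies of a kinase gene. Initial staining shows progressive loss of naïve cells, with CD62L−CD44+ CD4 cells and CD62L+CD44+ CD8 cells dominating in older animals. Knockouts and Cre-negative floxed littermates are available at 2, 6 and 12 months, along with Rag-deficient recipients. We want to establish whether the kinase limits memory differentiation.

Establish the genotype of the CD44-high cells before attributing their phenotype to kinase loss. CD4-Cre leaves rare cells undeleted. If mutants dwindle and divide poorly, these escapees can expand, become CD44-high and occupy nearly a whole subset. Total counts then understate mutant loss, and bulk assays look misleadingly normal.

1. Calculate absolute CD4 and CD8 subset counts at all three ages. Naïve loss with a new population suggests escape, but normal CD44-high frequencies cannot exclude it.

2. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages from young and aged mice. Run genomic PCR that distinguishes floxed from deleted alleles. This is the decisive step. The affected ages and lineages vary between genes, so results from another subset or age cannot replace it, and neither can virtual memory markers.

3. Quantify samples with both bands by qPCR. Define ΔCt as the floxed exon's Ct minus an unaffected locus's Ct, and ΔΔCt as the sample's ΔCt minus that of Cre-negative floxed cells. The retained allele fraction is r = 2^(−ΔΔCt). Between r and min(2r, 1) of the cells carry an intact copy. Subtract these and report mutant counts as a range.

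4. Examine the defect in young mice, using subsets with confirmed deletion. Give BrdU for 14 days and chase for 60 days to help separate reduced production from poor persistence. Transfer dye-labeled naïve cells into Rag-deficient hosts, assessing homing on day 2 and division on days 4 to 7. Mutants that cannot divide there are unlikely sources of the expanded population.

5. Interpret each population by its genotype. If it retains the gene, report mutant loss with compensatory outgrowth, which neither shows memory differentiation nor distinguishes defective survival from defective proliferation. If it is fully deleted, altered differentiation and homeostatic expansion both remain possible. Until it is genotyped, report only surface phenotype.

6. Address true memory separately, by inducing deletion after a primary response.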